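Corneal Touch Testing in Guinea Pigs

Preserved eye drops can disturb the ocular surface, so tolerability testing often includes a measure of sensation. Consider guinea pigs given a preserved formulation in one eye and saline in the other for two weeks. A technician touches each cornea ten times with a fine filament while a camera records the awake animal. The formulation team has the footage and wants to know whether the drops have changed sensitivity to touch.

For every touch, note whether a blink begins while the filament presses and whether a new one begins just after it lifts. Sensitivity is the percentage of valid touches with a pressure blink. Report the percentage with only a release blink separately, followed by the sum of the two. An eye that responds poorly to pressure may blink readily on release, so counting every blink can make a reduced response resemble hypersensitivity. Evidence for this is limited to tear-deficient rats, so check the guinea pig footage. If release blinks are rare, the distinction matters little.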